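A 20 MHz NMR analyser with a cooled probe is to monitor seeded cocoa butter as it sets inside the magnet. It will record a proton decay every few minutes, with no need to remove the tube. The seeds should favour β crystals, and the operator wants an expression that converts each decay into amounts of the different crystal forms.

Proton signals add. A rectangular line with Gaussian broadening transforms into exp[−½(Bt)²]·sin(At)/(At), approximating β/β′, while α decays as a Gaussian. Allowing ranges gives

S(t) = Σaᵢexp[−½(t/Tᵢ)²] + Σbⱼexp[−½(Bt)²]·sin(Aⱼt)/(Aⱼt) + Σcₖexp(−t/τₖ).

Restrict T to 11–13 µs and A to 0.145–0.190 µs⁻¹. Let τ cover further β/β′ (17–45 µs), semisolid and liquid. Optimise B from 0.06 µs⁻¹, then fix it.

At 23 MHz, the usual single fixed sinc miscalls about a fifth of β/β′-rich cocoa butter's signal as α, and distributions remove most of that. Expect similar behaviour here, checking by diffraction. Fit the free induction decay plus CPMG echoes with non-negative amplitudes, and report class shares as semi-quantitative.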